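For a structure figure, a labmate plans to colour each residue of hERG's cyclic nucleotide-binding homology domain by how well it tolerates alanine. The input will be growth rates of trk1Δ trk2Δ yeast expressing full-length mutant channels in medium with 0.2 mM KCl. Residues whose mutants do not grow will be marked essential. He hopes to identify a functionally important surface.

This map would mark everything essential, because unmutated hERG itself fails below 2 mM KCl. It rescues at 5 and 10 mM, though that rests on one strain and labs report differing results. He should first compare unmutated hERG with empty vector over a KCl series in his own strain and medium. He needs a concentration where hERG reproducibly grows, vector stays flat, and a nonconducting mutant with normal expression and surface delivery fails. Colour residues only from data collected there, or use another assay if none exists.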